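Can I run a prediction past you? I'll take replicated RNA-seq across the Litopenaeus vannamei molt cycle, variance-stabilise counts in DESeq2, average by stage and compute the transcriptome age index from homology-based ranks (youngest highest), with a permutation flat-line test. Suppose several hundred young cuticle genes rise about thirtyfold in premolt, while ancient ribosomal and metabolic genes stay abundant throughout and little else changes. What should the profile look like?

You should see a modest but clear peak in premolt, meaning a younger transcriptome, with the other stages lower and nearly level. The flat-line test should very likely reject a flat profile.

The index is a mean of age ranks weighted by expression, so giving young genes more weight pushes it up. I do wonder whether those abundant ribosomal and metabolic genes could swamp the change. On raw counts they could carry much of the total weight, but you're variance-stabilising, which is roughly a log2 scale for well-expressed genes. A gene with 100,000 counts then weighs about 17, against about 7 for one with 100. So they can't dominate, and being steady, they only help set the baseline.

Let me try rough numbers. A thirtyfold rise adds about five units per gene, or somewhat less from very low counts. Four hundred genes add around 2,000 units to a total of perhaps 120,000, assuming 15,000 genes averaging eight. If they sit five ranks above the mean age, the index rises by about 0.08.

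That looks small, but the test compares it with profiles made by shuffling ages among genes. After shuffling, the induced genes are a mixture of old and young, and their contributions mostly cancel. Several hundred young genes moving together should lie well outside that range, so expect a convincing premolt peak on a fairly narrow vertical axis.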